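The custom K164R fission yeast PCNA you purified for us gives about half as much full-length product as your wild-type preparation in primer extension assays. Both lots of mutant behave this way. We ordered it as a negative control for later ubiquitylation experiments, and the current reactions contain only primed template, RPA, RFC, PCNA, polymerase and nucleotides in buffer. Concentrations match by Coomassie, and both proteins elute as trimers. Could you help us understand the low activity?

My best guess is that the substitution itself reduces activity. Nothing in your reactions can ubiquitylate PCNA, and two lots agreeing makes a bad preparation less likely. Normal trimers can still work poorly with their partners. In fission yeast cells, K164R can behave as a partly defective clamp, slowing replication more than loss of ubiquitylation explains. That is not settled and may not hold for purified protein, so check it with the tests below.

I would consider these causes, in order:

1. The mutant may stimulate the polymerase less well. Titrate polymerase against both clamps and run time courses on an alkaline gel. Shorter products rescued by extra polymerase would suggest weaker binding.
2. RFC may load it less efficiently. Fewer extended primers, with normal product lengths, would point this way. Try threefold more RFC and a five-minute preincubation with ATP. Check that your nucleotides include 0.5 to 1 mM ATP.
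3. The preparations may differ in active fraction or carryover, especially as there is only one wild-type lot. Dialyse them into the same buffer and compare a second wild-type lot.

Start by titrating both clamps from a quarter to four times your usual concentration. Reaching the same plateau suggests less active protein or weaker loading, while a lower plateau suggests a defect after loading. If that is ambiguous, measure loaded PCNA on a bead-bound template with blocked ends.

Should the difference persist, use wild-type PCNA without E1 or ubiquitin as your main negative control. K164R still controls for site specificity, provided you compare each protein with its own mock-treated baseline.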